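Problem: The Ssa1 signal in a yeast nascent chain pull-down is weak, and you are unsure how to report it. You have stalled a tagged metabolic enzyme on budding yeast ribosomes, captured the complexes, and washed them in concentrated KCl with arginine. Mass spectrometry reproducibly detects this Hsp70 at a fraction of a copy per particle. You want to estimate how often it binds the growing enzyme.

Map where Ssa1 sits before making any allowance for losses. A harsh wash removes chaperones, but it may also give them new places to bind. Human complexes can lose most of their 40S subunits while the chain stays on the 60S, and Hsp70 can then be found at the bridge protein eL24. Even a weak signal could thus be entirely unrelated to your enzyme.

1. Crosslink the sample. Transfer it into HEPES containing magnesium and 100 mM KCl, leaving out arginine. Incubate with 1 mM DSBU at 25 °C for one hour. Include all ribosomal proteins, co-purifying factors and the enzyme in the search, since omitted partners cannot be found.

2. Place both ends of each Ssa1 link. Distinguish sites near the tunnel exit from sites on the face normally covered by the 40S. Links from the substrate-binding domain and lid suggest that the partner is held as a substrate.

3. Verify that the enzyme gives crosslinks, for instance to uL29. If it gives none, its lack of Ssa1 links tells you little.

4. Identify the particle. Divide each protein's intensity-based absolute quantification (iBAQ) value by the average for large-subunit proteins. Expect about one for the chain. Low small-subunit values and the presence of eIF6 (Tif6), a binder of free 60S, signal an uncovered interface.

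5. Repeat the same purification with lengths covering unfolded and folded states. Chain binding should usually shift as sites appear and are buried. A steady level resembling that of eIF6 implicates the ribosome or tag.

Report steady occupancy with solely ribosomal links as probable background, making no claim about cotranslational binding. Shifting occupancy with links to the enzyme supports engagement.

This explanation is inferred from one nascent protein on human ribosomes and may not hold in yeast. Undetected links do not exclude binding, so use a milder purification to investigate what happens in cells.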